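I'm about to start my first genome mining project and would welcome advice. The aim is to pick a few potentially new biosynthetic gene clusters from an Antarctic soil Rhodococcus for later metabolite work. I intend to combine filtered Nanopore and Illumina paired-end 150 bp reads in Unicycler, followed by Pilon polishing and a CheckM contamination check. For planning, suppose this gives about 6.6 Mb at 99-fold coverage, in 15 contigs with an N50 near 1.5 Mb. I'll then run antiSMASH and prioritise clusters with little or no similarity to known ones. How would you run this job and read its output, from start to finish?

We can start with what this assembly gives us. A size of 6.6 Mb suits Rhodococcus, 99-fold coverage is ample, and half the sequence lies in contigs of at least 1.5 Mb, whereas clusters typically span 20 to 100 kb.

Could contig breaks make known clusters look new by cutting off matching genes? With roughly 15 breaks, a 50 kb cluster has about a one in ten chance of being cut if breaks fall randomly. Repetitive synthetase genes raise that risk, but long reads span most repeats, and some contigs may be whole plasmids. We might see a couple of affected clusters among twenty, and antiSMASH flags contig edges, so this shouldn't undermine our shortlist.

We also need to read similarity properly. KnownClusterBlast reflects how many genes in a characterised reference cluster have matches. A common Rhodococcus pathway can score poorly because that collection is incomplete, so low similarity means potentially new, which is all we need at this stage.

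So we go ahead as planned. We check and filter the reads, assemble in Unicycler, inspect the graph in Bandage, and polish with Pilon until changes are minimal. Rhodococcus replicons can be linear, so they needn't all circularise. In CheckM, we look for completeness above about 95% and contamination below 5%. We then annotate, identify the closest relatives, and run antiSMASH with KnownClusterBlast and ClusterBlast enabled. For each region, we record its class, best match, core domains and edge status, setting aside familiar products such as ectoine and carotenoids and holding back truncated regions. Finally, we choose three to five intact clusters with weak known matches, complete core enzymes and plausible tailoring and export genes, favouring those uncommon in relatives. Those are sound candidates for culture and LC-MS work, which will begin to show whether they are expressed and make anything new.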